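# Testing whether an osteoclast phenotype is cell-intrinsic

In young mice, marrow macrophages harvested two weeks after body-wide deletion of Sik2 and Sik3 form more osteoclasts than control cells in M-CSF and RANKL. Deleting the same genes in cultured macrophages does not detectably change differentiation or resorption. Gene loss from that stage onward is not enough to produce the increase, so culturing knockout marrow can overstate a gene's role in the differentiating cells.

Why the two routes differ has not been shown. The mutant animal's environment may prime or enrich precursors. Alternatively, the genes may act within earlier progenitors, an intrinsic role that deletion in macrophages would miss. A negative result in culture therefore does not show that the gene acts in another lineage.

Whether the mismatch extends to other genes, other harvest times or myeloid-restricted deletion is not established. Culturing knockout marrow remains appropriate for measuring that marrow's osteoclast-forming capacity.

To delete after isolation, use tamoxifen-naive floxed mice with and without CreERt2. This schedule is workable:

1. Grow marrow for three days on non-treated dishes in alpha-MEM with 15% fetal bovine serum, 1x GlutaMAX, 1x penicillin-streptomycin and 30 ng/mL M-CSF. Maintain M-CSF throughout.
2. Replate in six-well plates for three days.
3. Split each preparation between 300 nM 4-hydroxytamoxifen and vehicle for three days, then give fresh medium for three days. Confirm deletion by genomic qPCR or immunoblot.
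4. Seed 2,000 cells per well in 96-well plates with 50 ng/mL RANKL, keeping M-CSF-only controls and feeding every three days.
5. Measure TRAP-positive multinucleated cells and secreted TRAP at 10–14 days. Read resorption on hydroxyapatite at seven days.

If paralogues might compensate, delete them together. Test any inhibitor in deleted cells before attributing its effect to your gene. The SIK inhibitor YKL-05-099, which also inhibits the M-CSF receptor, still blocks differentiation after SIK deletion.

Before claiming an intrinsic role, compare both deletion routes, each with identically treated Cre-negative controls:

- If both give the phenotype, an intrinsic role is supported.
- If only deletion in vivo does, report no detectable role from macrophages onward, then try mixed marrow chimeras or an early-acting, lineage-restricted Cre.
- If you cannot compare, report altered osteoclast-forming capacity, leaving cell autonomy open.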